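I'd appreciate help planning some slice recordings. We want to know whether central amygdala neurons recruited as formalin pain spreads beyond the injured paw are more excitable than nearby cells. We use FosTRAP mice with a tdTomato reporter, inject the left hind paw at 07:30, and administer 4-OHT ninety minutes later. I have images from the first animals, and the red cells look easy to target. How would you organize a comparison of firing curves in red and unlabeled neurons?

Recording from these mice could give you a firing difference that you attribute to pain when it belongs to cells activated by restraint and puncture. At ninety minutes, CreER from the injection procedure is likely still present. Those neurons will look just as red under your pipette, and no control group can identify them for you.

I would proceed in this order.

First, reduce background with five days of habituation and single housing from three days before labeling to one day after. Keep the animals awake for injections, because general anesthetics activate this region.

Second, shift 4-OHT to 12:30, which is the most important change. Two hours is too short for the needle response to clear. At five, sham labeling should be close to resting levels while formalin continues to drive activity. Deliver 50 mg/kg intraperitoneally from a fresh 5 mg/mL solution in saline with 5% DMSO and 5% Tween-80. A 25 g mouse needs 0.25 mL.

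Third, verify that timing, since five hours is only provisionally established. Label formalin and saline animals at each of those two delays, and include animals receiving nothing except 4-OHT. Repeat this if you switch to oil.

Fourth, count matched rostrocaudal sections by hemisphere and subdivision. Express each density as a ratio to the same animal's primary visual cortex density, after checking that treatment doesn't move that reference.

Fifth, commit to the delay where saline resembles 4-OHT alone and formalin clearly exceeds saline across mice. Do so even if it leaves fewer cells to patch.

Finally, label a new cohort and apply identical current steps to red and neighboring unlabeled neurons within the same subdivision. Analyze cells as nested within mice.

This schedule favors the transition to sensitization that interests you. Remember that your unlabeled cells may include neurons that fired only during the first bout of pain.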